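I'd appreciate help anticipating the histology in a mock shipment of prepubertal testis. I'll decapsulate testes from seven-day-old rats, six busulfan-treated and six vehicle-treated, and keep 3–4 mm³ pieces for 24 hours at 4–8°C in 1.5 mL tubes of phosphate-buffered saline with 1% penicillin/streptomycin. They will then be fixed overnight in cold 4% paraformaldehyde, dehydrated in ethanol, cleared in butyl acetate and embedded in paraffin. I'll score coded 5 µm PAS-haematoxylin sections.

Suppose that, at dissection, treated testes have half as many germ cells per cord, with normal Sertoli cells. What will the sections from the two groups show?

Let's follow a piece from dissection to slide. We start with a twofold difference in germ cells and ask what could erase or disguise it.

First, we hold it in saline without nutrients. At 4–8°C, metabolism falls to roughly a tenth of normal, and these pieces are only about 1.5 mm across. Immature cords also lack the spermatocytes and spermatids that depend heavily on supplied lactate. We might get slight swelling or vacuolation, but to lose the comparison we would need about half the control germ cells to vanish or become unrecognisable while the treated ones were spared. One cold day is very unlikely to do that, especially with apoptosis and phagocytosis slowed too.

Next, we fix and embed. Paraformaldehyde followed by paraffin shrinks testis and gives poorer nuclear detail than Bouin's or modified Davidson's fixative, so we should expect some gaps around cords and between cells in both groups. Could that defeat counting? We only need to distinguish large, round germ cell nuclei from smaller, elongated Sertoli nuclei. Some cells will be ambiguous, but probably far too few to hide a halving.

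So we expect recognisable, largely preserved cords in both groups, without true lumina and outlined by PAS-positive basement membranes. Treated sections should show roughly half as many germ cells per cord, more Sertoli-only profiles, and Sertoli cells resembling those of controls. Any shrinkage or mild vacuolation shared by both groups should be attributed to handling and processing.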